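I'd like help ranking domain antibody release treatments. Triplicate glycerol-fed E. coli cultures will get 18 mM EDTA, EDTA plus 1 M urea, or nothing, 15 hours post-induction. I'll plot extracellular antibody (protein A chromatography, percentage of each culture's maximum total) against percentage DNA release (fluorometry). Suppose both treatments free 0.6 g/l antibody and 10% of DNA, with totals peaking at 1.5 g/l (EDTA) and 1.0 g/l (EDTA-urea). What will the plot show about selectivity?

EDTA removes the divalent cations that stabilise the outer membrane, letting periplasmic antibody escape, while DNA release mainly reports cell lysis. A selective treatment therefore frees more antibody for a given amount of DNA. Your antibody axis, however, divides by each culture's own maximum total, so it responds to changes in production as well as release.

That would be harmless if the totals were similar, but yours differ by a third. EDTA gives 0.6/1.5, or 40% release, and EDTA-urea gives 0.6/1.0, or 60%. At the same 10% DNA release, the plot will make EDTA-urea look 1.5 times as selective.

Yet both broths contain the same 0.6 g/l of antibody and, assuming similar total DNA, the same DNA burden. The entire gap comes from the smaller denominator. Urea cultures do release a larger share of what they have, but they have less, perhaps because urea curtails synthesis or unfolds antibody so that protein A no longer binds it.

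Plot extracellular antibody in g/l against DNA release, preferably also in absolute concentration, and show total titre separately alongside the untreated control. On these figures the treatments tie for antibody recovered per unit of DNA released. I would rank EDTA alone first, since it delivers the same harvest without urea and preserves more total product.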